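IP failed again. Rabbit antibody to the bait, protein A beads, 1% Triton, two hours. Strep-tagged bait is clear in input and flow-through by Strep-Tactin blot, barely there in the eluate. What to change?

Switch to pulling down the bait by its Strep tag. With so much in the flow-through, capture is the likely failure, most probably because the antibody binds the native protein poorly. Rabbit IgG binds protein A well, and two hours in 1% Triton is normally fine.

Start with 20 to 30 µl of settled Strep-Tactin resin per 0.5 to 1 mg of lysate, in your current buffer at pH 7.5 to 8, for one to two hours at 4°C. Wash three or four times, then elute with 2.5 to 5 mM desthiobiotin, or 50 mM biotin for Strep-Tactin XT. XT is the better choice for a single tag or scarce bait. Rinse cells well before lysis to remove biotin from the medium. Include untagged lysate, since Strep-Tactin also recognises endogenous biotinylated proteins, and this will confirm that your band really is bait.

If you need the antibody IP, first check your existing Ponceau for heavy chain near 50 kDa in the eluate, assuming the antibody wasn't crosslinked. Plenty of heavy chain means the beads and elution worked, leaving poor recognition or too little antibody. Try 2 to 5 µg with half as much lysate overnight, then add beads for an hour. An overexpressed bait can simply exceed the antibody's capacity, although that usually still gives a decent eluate band. If nothing improves, use an IP-validated antibody against another region.

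Little or no heavy chain points to too little antibody, bad beads or incomplete elution. If you eluted with glycine, boil the leftover beads in sample buffer to see what stayed behind. Otherwise, try fresh beads.

If you don't need binding partners, you can expose a buried epitope by heating the lysate in 1% SDS, then diluting tenfold into Triton buffer before the IP. If the antibody was raised against a short peptide at the tagged end, first check that it detects the tagged bait on an input blot, since the fusion may have destroyed the epitope, which SDS cannot fix. Whichever route you take, load equal fractions of input and flow-through so that you can judge depletion.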